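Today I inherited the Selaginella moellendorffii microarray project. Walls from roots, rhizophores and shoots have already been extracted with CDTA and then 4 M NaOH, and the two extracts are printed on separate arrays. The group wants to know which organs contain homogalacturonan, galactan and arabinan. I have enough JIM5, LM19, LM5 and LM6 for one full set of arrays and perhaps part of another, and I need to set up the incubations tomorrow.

I will give all four antibodies to the NaOH arrays first. Habit points me toward CDTA, but spikemoss pectin epitopes, homogalacturonan included, come out mainly in alkali, so CDTA alone could make every organ look empty. JIM5 stays in despite the loss of methyl esters, since it can still detect homogalacturonan after 4 M NaOH. Its response varies between labs, so I will check it against LM19, which binds the unesterified form. Whatever antibody remains will go on CDTA arrays to confirm the extraction pattern in these organs.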